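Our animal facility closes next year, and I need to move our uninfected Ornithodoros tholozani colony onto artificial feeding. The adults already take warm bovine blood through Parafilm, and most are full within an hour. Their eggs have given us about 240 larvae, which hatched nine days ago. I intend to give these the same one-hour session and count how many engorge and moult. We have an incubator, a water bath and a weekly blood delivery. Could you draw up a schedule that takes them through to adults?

Change the first meal: immerse the larvae directly in blood overnight. They do not readily feed through membranes, apparently because they are too small to attach, so your colony could stall even though the adults feed well. They do survive and engorge when submerged.

1. Keep the larvae in darkness at 25°C and 80% relative humidity until 14–32 days after hatching. Yours need at least five more days.
2. Obtain heparinized bovine blood that is no more than a week old and PCR-negative for *Borrelia*.
3. Pipette 100 µL into a 1.5 mL conical microcentrifuge tube and put five larvae into the liquid.
4. Stand the tube in a 35°C water bath overnight.
5. Draw off the blood, wash the larvae three times with phosphate-buffered saline, and dry them on tissue.
6. Give each engorged larva its own tube, with two lid holes covered from inside by breathable tape, and return it to the incubator to moult.
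7. Offer unfed larvae another meal a week later.

Begin with a few tubes and note the hours, because the best immersion time is unknown. Count engorgement and deaths out of all larvae exposed, and moults out of those engorged. Expect to lose up to roughly one in ten. Expand once first-stage nymphs appear, keeping the same settings, since younger larvae, bigger groups and shorter immersions have not been validated.

Go back to Parafilm for nymphs and adults, with five ticks of one stage over 1.5 mL of blood at 37°C for an hour. For first-stage nymphs, pierce the film with a 23-gauge needle so that they touch blood. Coat the tick side with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, and let the solvent evaporate completely. Keep to one dog, as a change might slow development. Allow roughly 8–18 months per generation.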